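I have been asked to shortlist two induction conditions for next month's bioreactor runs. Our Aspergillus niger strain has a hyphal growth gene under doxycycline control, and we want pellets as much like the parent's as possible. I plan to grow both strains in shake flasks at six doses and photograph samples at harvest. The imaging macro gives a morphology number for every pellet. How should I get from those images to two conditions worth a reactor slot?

My first thought was to sort by morphology number (MN), but that could discard the conditions I want. In one inducible A. niger mutant, at least, higher doses in flasks give larger, rounder pellets while MN stays flat. Solidity, the fraction of the convex outline that a pellet fills, drops and cancels the gain from lower aspect ratio. Uniform enlargement earns no credit either.

So the main job is to unpack the score. I will export diameter, area, aspect ratio and solidity, and plot each against dose beside MN, with the parent at the same dose as my reference. I also need pelleted share, which is pellet area divided by total fungal area.

I must not simply switch to ranking on solidity, since in that mutant it puts the doses in reverse order. If my solidity and aspect ratio go down together, I will return to the photographs:

1. I will have the labels hidden and view about 20 correctly outlined pellets per dose from each strain.
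2. I will digitally trim the hyphal fringe, using a single setting that leaves the cores intact, and measure solidity again.
3. If the fringe is more parental where solidity dropped, and trimming abolishes the drop, I will call it outgrowth and keep solidity out of the ranking. A worse fringe or a surviving drop will count against that dose.

Nobody has established how reliably this tells outgrowth from damage, so I will attach the images to my recommendation.

For a first ranking I will use closeness to the parent in diameter, aspect ratio and pelleted share. Even the best dose may leave pellets somewhat elongated, and the upper doses may tie. The two closest conditions will get the reactor slots, and none will be struck off for low solidity until I have seen its pellets.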